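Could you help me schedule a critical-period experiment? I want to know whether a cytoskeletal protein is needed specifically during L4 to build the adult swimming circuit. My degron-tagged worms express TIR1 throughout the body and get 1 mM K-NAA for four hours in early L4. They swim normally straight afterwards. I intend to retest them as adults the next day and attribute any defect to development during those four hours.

Your four hours define the exposure, but the protein may stay low well into adulthood. Swimming can also lag protein loss by many hours. An ongoing requirement could therefore produce exactly the pattern you would call developmental.

Begin by timing the onset of swimming and crawling defects under continuous auxin, separately in L4s and adults. Cover about 1 to 24 hours, with staggered starts to match testing ages. Neither stage predicts the other, and an onset beyond four hours would explain your normal larvae.

Then follow protein and both behaviours at removal and 24 and 48 hours later, alongside age-matched controls. Count every hour of low protein as depletion. If that total exceeds the swimming delay, a late defect needs no developmental explanation, even if crawling has recovered. Include untreated tagged worms with and without TIR1 to detect leak.

Try shorter pulses if protein returns poorly. A defect that outlasts full protein recovery would support lasting damage, whereas one with partial recovery may only mean that swimming needs more protein.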